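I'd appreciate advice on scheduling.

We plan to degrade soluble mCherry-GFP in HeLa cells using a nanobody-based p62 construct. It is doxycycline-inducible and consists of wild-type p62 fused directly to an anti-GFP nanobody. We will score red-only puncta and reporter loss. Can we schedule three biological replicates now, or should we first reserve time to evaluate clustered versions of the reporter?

Schedule the replicates. I did pause at the combination of dispersed cargo and a receptor that works as a polymer, because such cargo cannot supply clustering if the receptor loses its own. One nanobody that recruits p62 through its UBA domain breaks up the oligomers by an unknown route, despite leaving PB1 intact. Degraders built from it clear densely assembled targets but fail on soluble ones.

That problem requires a disruptive binder on p62. Your nanobody binds GFP, and p62 is attached covalently, an arrangement that does degrade soluble reporter. You therefore have no need for clustered substitutes. Run three independent inductions with uninduced partners, include the usual ATG5-dependence control, and score both readouts as planned.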